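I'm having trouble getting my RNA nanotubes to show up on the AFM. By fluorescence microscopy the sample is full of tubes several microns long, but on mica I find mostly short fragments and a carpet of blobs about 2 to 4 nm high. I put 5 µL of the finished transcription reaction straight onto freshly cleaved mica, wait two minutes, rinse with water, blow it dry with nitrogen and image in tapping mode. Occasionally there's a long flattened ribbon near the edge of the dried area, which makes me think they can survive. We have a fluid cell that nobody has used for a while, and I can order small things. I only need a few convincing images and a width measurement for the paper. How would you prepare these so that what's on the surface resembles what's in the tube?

Image them in the fluid cell. The water rinse strips the magnesium holding the tubes together, and drying breaks them further. The blobs are probably polymerase and loose RNA.

1. Clean the cell and filter some RNase-free Tris-acetate buffer containing 12.5 mM magnesium, or your assembly concentration if higher.
2. Dilute the reaction about tenfold in it, using wide-bore tips.
3. Leave 20 µL on fresh mica for five minutes, then gently exchange the buffer, keeping the surface wet.
4. Tap lightly with a soft nitride probe, around 0.1 to 0.4 N/m, starting with 10 µm scans.

If tubes won't stick, add 1 to 3 mM nickel chloride or use polyornithine-coated mica. Report height alongside width, since flattening and the tip both broaden tubes, and opened ribbons approximate the circumference.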